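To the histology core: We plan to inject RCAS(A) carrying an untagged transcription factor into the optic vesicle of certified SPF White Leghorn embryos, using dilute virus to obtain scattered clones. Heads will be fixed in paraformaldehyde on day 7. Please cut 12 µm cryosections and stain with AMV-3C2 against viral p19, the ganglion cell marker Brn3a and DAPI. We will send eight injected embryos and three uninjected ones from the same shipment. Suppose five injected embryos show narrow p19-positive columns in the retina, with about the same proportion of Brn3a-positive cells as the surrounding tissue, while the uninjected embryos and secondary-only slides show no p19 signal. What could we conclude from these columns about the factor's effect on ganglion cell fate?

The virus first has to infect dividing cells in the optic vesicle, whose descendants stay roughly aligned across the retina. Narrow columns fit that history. But would anything else produce the same picture? The columns reflect how retinal cells are related, so any expression state passed from a progenitor to its daughters could look like this. Most chickens, including SPF birds, carry endogenous proviruses, and some of these make the p19 that AMV-3C2 detects.

That makes mistaken identity a risk. How often it occurs cannot be calculated from your design. Experiments have found, on limited evidence so far, that endogenous Gag is fairly common, differs between flockmates and can appear in small, clone-like patches. Three blank embryos therefore cannot vouch for the other eight, and p27 staining would detect the same endogenous source.

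We could draw no firm conclusion about the factor, since an ordinary Brn3a proportion is also what uninfected cells would show. Please have us map the vector on neighboring sections with an in situ probe against the subgroup A-specific part of gp85, which distinguishes it from endogenous subgroup E envelope. We would run known infected and uninjected tissue alongside, then score fate only in probe-positive columns, confirming factor expression before calling any result negative. We are confident that the present stain cannot establish infection, although some columns may well prove to be infected.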